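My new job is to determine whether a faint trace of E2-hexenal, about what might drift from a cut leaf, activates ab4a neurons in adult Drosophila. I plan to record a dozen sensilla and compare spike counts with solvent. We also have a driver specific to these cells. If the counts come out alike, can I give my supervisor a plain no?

I could only give an upper bound. Dozens of these axons share a glomerulus, and imaging calcium in their terminals can pick up responses lost even in averaged spike counts, probably because it combines so many cells. The evidence is slim, so I should try both methods in the same stock.

I'll want spike dose-response curves anyway if we test treatments later, since terminal calcium can shift without firing changing. If my counts are flat, I'll report "not detected" with a confidence interval and image the terminals before answering.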